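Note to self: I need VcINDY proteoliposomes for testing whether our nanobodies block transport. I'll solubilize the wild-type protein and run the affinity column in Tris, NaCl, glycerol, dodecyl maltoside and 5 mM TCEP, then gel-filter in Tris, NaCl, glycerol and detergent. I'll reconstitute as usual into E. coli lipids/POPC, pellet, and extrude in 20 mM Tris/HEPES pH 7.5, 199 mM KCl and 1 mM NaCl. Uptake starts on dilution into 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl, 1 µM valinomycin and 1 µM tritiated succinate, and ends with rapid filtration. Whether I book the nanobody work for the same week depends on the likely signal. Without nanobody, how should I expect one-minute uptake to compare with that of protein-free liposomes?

I have 100 mM sodium outside and 1 mM inside, a hundredfold inward gradient for a transporter that couples three sodium ions to each succinate dianion. Each cycle brings in one net positive charge, which valinomycin lets potassium offset. With 199 mM potassium inside and 100 mM outside, the potential should start near minus 18 mV, which also helps. On those numbers, uptake should far exceed the protein-free background.

If I did all this properly and still got flat counts, I would suspect that the protein had lost activity before reconstitution, and the 5 mM TCEP is the ingredient I would question. Yet it needs something to damage. Wild-type VcINDY is held together by helix packing, and I see no reason for it to depend on a disulfide. TCEP hydrochloride can acidify weak Tris, but ordinary pH adjustment deals with that. The nanobodies do have disulfides, although gel filtration, reconstitution and pelleting should leave negligible reductant by the time they are added.

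Could the assay hide an active transporter? At pH 7.5, succinate is almost entirely the dianion, which is the transported form and crosses bare lipid very poorly, so the blank should mostly reflect label retained on the filter. One micromolar is probably around or below the half-saturating concentration, but ample for tritium counting. The buffers are osmotically matched, and E. coli lipids with POPC should hold a sodium gradient well beyond a minute after normal detergent removal. Mixed protein orientation could limit inhibition by an external nanobody, but both orientations can transport, so it should not erase the uninhibited signal.

I expect one-minute uptake well above that of protein-free liposomes, probably tenfold or more. I am confident of a clear separation and less certain of the exact ratio. I will book the nanobody work for the same week, and run one short time course against empty liposomes before using any nanobody.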